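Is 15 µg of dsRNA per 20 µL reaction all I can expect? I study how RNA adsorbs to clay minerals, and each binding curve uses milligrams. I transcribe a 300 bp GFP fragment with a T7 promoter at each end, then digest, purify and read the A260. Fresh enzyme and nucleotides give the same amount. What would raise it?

Change the template. Your promoters face each other, so the polymerases probably interfere. Place two T7 promoters back to back, about 225 bp apart, each transcribing outward through its own GFP copy. Keep the copies as direct repeats so that you get complementary strands. Expect roughly three to seven times more RNA, although evidence is limited, so compare both templates in small reactions. Add three terminators beyond each copy, linearize in the backbone, and treat with DNase and RNase T1 before purifying. Terminators plus trimming give fewer apparent multimers than run-off transcription.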